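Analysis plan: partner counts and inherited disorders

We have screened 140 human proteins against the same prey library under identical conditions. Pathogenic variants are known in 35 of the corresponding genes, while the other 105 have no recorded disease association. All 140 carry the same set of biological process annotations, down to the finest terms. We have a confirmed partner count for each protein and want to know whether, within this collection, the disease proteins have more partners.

Compare the 35 disease proteins directly with the other 105 by permuting the disease labels uniformly across the collection.

This would be inadequate for a typical disease list set against a whole interactome. Such lists concentrate in particular functions, which have their own connectivity even in a systematic screen. One would then build non-disease sets with matching functional composition by iterative swapping. In this collection, however, every protein has identical process annotations. Any 35 proteins already have the same term counts as the disease group, so no swap could improve the match. Ordinary permutation is appropriate.

The analysis will proceed as follows.

1. Define degree as the number of distinct confirmed prey partners, applying the same confirmation rule to all proteins. Retain successfully screened proteins with no partners.
2. Fix the primary statistic in advance as the median degree of the disease group minus that of the remaining proteins.
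3. Calculate this difference with the true labels.
4. Shuffle the labels 10,000 times, always assigning 35 proteins to the disease group, and recalculate the difference each time.
5. Count the shuffles, b, whose absolute difference is at least as large as the observed one. Report the two-sided p value as (b + 1)/10,001.
6. Obtain a 95% interval for the difference by resampling proteins with replacement within each group.
7. Plot all partner counts, marking each group's median and quartiles. Any tests of the outer quartiles will be labelled secondary.

A clear positive difference will be reported as an association between disease status and degree among proteins sharing these annotations. It will not establish that having many partners causes disease, or that the pattern extends to the whole proteome. If the interval includes zero, we will state how large a difference remains compatible with the data.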